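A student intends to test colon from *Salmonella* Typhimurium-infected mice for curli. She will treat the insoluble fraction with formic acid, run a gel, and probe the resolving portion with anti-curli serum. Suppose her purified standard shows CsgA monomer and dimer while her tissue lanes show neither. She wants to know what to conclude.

**Does the tissue lack curli?** It need not. After one acid treatment, signal from such colon stays in the well, which she discards. The standard says nothing about recovery from tissue.

**What should she change?** She should take the pellet through 90% formic acid in a hood, an hour at −80°C and a day's lyophilization, three times in all. She should then load it unboiled beside uncolonized controls and transfer the wells too.

**What if bands are still missing?** Curli remain possible, so she should write "CsgA not detected."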